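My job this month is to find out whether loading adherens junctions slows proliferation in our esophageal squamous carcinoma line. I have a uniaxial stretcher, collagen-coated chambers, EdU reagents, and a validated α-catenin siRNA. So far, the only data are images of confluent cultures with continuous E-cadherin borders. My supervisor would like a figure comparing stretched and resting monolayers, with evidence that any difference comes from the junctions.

The stretcher will load matrix adhesions along with junctions. That can activate focal adhesion kinase (FAK) even when focal adhesions are barely detectable, and its growth signal could erase the decrease I am looking for. Both the stretch comparison and the knockdown therefore need FAK inhibited.

1. I will set up four groups, each with stretched and resting chambers: vehicle, inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA.
2. Cells will spend about 40 hours at confluent density in DMEM with 10% serum and normal calcium.
3. I will add PF-573228 two hours before stretching and leave it in, resting partners included. Starting from 10 µM, I will find the lowest dose that blocks the FAK response while preserving attachment and countable proliferation.
4. I will hold 20% stretch for six hours, then two more with 10 µM EdU.
5. In parallel chambers, I will image FAK phospho-Tyr925 at the basal plane, looking for a rise that the drug prevents. If neither FAK nor EdU responds, I will check strain transmission.
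6. Within each experiment and group, I will calculate R = stretched EdU fraction / resting EdU fraction, then compare log R across at least four independent experiments. Masking predicts R near one with vehicle, below one with inhibitor, and back near one with added α-catenin knockdown.

For corroboration, I will activate RhoA without stretch and confirm that vinculin gathers at junctions rather than matrix adhesions. That inhibition should vanish in isolated cells or at about 40 µM calcium, although it may survive partial knockdown. Any blebbistatin control stays near eight hours, since a full day can fragment nuclei.

The evidence for cancellation is narrow, lacks direct junctional force measurements, and is mixed across labs. I will confirm it by blocking FAK a second way, and stay open to load promoting growth in our line. If stretch leaves FAK unchanged, the inhibitor may be unnecessary.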